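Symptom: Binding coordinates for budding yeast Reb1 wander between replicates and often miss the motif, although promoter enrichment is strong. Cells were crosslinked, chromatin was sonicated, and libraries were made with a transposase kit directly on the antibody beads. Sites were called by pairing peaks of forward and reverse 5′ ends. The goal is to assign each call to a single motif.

Likely cause: On-bead tagmentation places both strands' ends on either side of the site and can favor long fragments, undermining pairing.

Check: Around strong, isolated motifs, subtract background and compute (forward ends on the left + reverse ends on the right)/(all ends). Values near 1 mean separation, while 0.5 means complete mixing.

Fix: Repeat the ChIP with short sonicated fragments. Elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters before PCR. More Tn5 or a 9 bp duplication correction will not restore separation. For existing reads, use fragment-coverage summits and measure their error.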